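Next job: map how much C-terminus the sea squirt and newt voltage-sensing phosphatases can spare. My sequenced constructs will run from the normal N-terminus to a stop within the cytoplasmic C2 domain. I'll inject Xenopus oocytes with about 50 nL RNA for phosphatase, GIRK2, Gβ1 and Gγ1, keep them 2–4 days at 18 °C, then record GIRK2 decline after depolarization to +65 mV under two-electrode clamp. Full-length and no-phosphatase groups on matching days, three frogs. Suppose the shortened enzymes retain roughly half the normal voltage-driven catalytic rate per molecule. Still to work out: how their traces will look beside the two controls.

GIRK2 needs PI(4,5)P2 to stay open, and coexpressed Gβγ gives a standing inward current. Depolarization to +65 mV switches on the phosphatase and depletes the lipid. Since GIRK2 passes little outward current, the loss is read at negative test pulses between depolarizations.

The speed of decline depends on both the rate per molecule and the number of molecules at the surface. Could truncation keep the proteins inside the cell and give a falsely flat trace? That would take a near-complete failure of delivery. Membrane insertion depends on the N-terminal region and four transmembrane segments, all retained here, and the sea squirt sensor reaches the oocyte surface well even with its entire cytoplasmic enzyme region removed. Enzymes retaining half their activity are also unlikely to be grossly misfolded, and several days at 18 °C favour delivery. Modest expression differences would shift the rate without erasing the response.

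At similar surface density, half the catalytic rate means roughly twice the depolarized time to remove the same amount of lipid. The factor will be approximate, because channel activity is not linear in PI(4,5)P2. Resynthesis also competes better against a slower enzyme, so somewhat more current may remain at the plateau. Normalize each cell to its starting current, plot against cumulative time at +65 mV, and compare each truncation with its own species' full-length protein within each frog. Early time points will separate them best, since long depolarizations may bring both near the floor.

Expected traces: the no-phosphatase cells stay nearly flat, apart from slight rundown, and the full-length cells fall fastest and furthest. The shortened enzymes lie between them, with a clear depolarization-dependent decline that takes roughly twice as long as full-length and ends at a similar or somewhat higher residual current.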